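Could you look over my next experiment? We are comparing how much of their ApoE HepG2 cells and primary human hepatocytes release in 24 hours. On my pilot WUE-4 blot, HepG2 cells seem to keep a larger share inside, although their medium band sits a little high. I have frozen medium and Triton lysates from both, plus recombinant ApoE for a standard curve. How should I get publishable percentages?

Base your percentages on neuraminidase-digested medium and lysate from both cell types. Sialylation slows ApoE on a gel and weakens its detection by WUE-4, despite denaturation. Secreted ApoE can carry much more sialic acid than cellular ApoE, to an extent that varies with cell type, so your apparent retention could be overlooked protein in the medium. A recombinant curve would leave that error intact.

Halve each sample. Give one half broad-specificity neuraminidase and the other buffer, incubate for an hour at 37°C, and only then add SDS. Blot the halves together within the linear range, including a lane of enzyme alone. The high band should drop, and a longer digest should yield no further signal.

Scale the digested signals to the entire culture and calculate 100 × medium / (medium + lysate). Dividing each digested signal by its mock partner shows how strongly that sample was affected.

The supporting evidence is narrow, so measure this in your own samples, and verify any central difference by mass spectrometry of unglycosylated peptides.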